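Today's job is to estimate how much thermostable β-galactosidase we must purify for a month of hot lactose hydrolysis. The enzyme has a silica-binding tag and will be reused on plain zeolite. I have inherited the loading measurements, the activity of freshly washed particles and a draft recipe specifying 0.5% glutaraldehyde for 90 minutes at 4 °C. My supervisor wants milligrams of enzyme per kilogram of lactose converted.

My estimate depends on the enzyme staying on the particles, and this recipe could leave roughly half of it removable. The tag binds reversibly and zeolite offers no amines, so the proteins must be linked to one another. Washed-particle activity cannot show whether that happened.

I will therefore base the budget on a batch fixed with 10% glutaraldehyde. Each 5 mg pellet, carrying about 20 µg of enzyme, gets 40 µL of 25% stock and 60 µL of 50 mM phosphate, pH 6. After 90 minutes rotating at 4 °C, it gets three 500 µL washes.

To check retention, I will extract an aliquot and an unfixed control three times for five minutes with room-temperature 1 M betaine, pH 6. Assaying input, extracts and solids will distinguish leaching from lost total activity. That matters because 10% has been tried on few enzymes.

Then I can cycle both preparations with lactose and divide the enzyme loaded by the cumulative lactose converted over each one's useful life.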